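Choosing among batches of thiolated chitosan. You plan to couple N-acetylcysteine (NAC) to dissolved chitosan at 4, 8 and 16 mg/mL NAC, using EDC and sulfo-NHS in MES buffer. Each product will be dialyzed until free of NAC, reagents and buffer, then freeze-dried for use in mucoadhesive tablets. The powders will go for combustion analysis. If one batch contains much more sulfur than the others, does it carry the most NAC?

Yes. For these powders, sulfur per gram measures the attached NAC.

A sulfur jump is misleading when NAC is coupled to an ultrathin chitosan film on gold. There, too much NAC thins the film and puts sulfur on the metal, so a large signal probably means that some coating has gone. Such work starts at 4 mg/mL and pH 6.5, and needs a thickness comparison with a buffer-only film, since thinning can occur before sulfur jumps.

Your chitosan reacts in solution and is analyzed as a purified powder. It has no supported film to thin and no metal to collect sulfur. Polymer lost in handling lowers the yield, but the analysis is expressed per gram of what you recover. Follow the ordinary procedure.

1. Take a portion of chitosan through the same reaction and purification without NAC, to serve as the blank.
2. Complete the dialysis as planned, because free NAC, MES and sulfo-NHS all contain sulfur.
3. Dry every powder to constant mass so that water does not dilute the result.
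4. Analyze replicate weighed portions, with a sulfur standard in the same run.
5. Subtract the blank's sulfur mass percentage from that of each batch.
6. Multiply the corrected percentage by 10 and divide by 32.06 to obtain millimoles of NAC per gram. Each NAC has one sulfur atom, so 1% sulfur corresponds to about 0.31 mmol/g.
7. If the tablets need a specified free-thiol content, run an Ellman's assay as well, because combustion also counts thiols that have oxidized to disulfides.

Rank the batches by corrected sulfur per gram, and take the highest forward as the most heavily grafted.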